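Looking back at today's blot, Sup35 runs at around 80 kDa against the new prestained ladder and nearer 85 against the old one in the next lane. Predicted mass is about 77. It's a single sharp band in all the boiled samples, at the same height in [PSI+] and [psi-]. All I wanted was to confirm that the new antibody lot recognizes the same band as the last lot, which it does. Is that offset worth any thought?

No, that offset is normal. Prestained markers carry dye that alters their migration, so their assigned sizes are approximate, and two ladders can easily disagree by 5 kDa in this range. Sup35 also has a highly charged middle domain, and proteins like that often run a little above their predicted mass.

The same height in [PSI+] and [psi-] is what you'd expect, because boiling in SDS breaks the prion polymers down to the same monomer. A single sharp band matching the one seen with the old lot answers your question, so go ahead and use the new antibody.

Just note both antibody lot numbers and the ladder in your notebook, and stick with one ladder for any blots that will share a figure.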